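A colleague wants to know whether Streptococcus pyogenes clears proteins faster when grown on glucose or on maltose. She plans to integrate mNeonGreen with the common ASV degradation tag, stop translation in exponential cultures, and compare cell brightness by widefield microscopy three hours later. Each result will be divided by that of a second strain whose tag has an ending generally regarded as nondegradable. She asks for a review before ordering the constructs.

Both constructs need changing before the ratio can be trusted. If her supposedly nondegradable ending is LDD, the denominator will move. In at least one S. pyogenes strain, LDD cultures lose around half their fluorescence in three hours without translation, while untagged cultures lose around a sixth. Dividing by LDD would understate the loss and could hide or create a difference between the sugars. Her stable reference should be untagged mNeonGreen.

The numerator is also at risk, since ASV leaves single-copy cells of that strain barely detectable by widefield imaging. LDD keeps them visible, making it the better candidate for the fading reporter.

On each sugar, she should image spectinomycin-sensitive LDD, untagged and promoterless cells at OD620 0.2, add 100 µg/mL spectinomycin or water, and image fresh samples after three hours. After subtracting promoterless background, she should divide the fraction remaining in blocked LDD cells by that in blocked untagged cells. The extra loss probably reflects proteolysis, but should be reported as tag-dependent fluorescence loss.

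I recommend ordering LDD and untagged constructs, and comparing the sugars once LDD cells prove to fade yet stay measurable.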